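Anyone who builds plasmids would assume that a clean five-kilobase band is the fragment they designed. Yet it can assemble poorly in yeast, probably because its overlapping ends are incomplete. Sixty missing bases would change its length by about one percent, and no routine gel will show you that.

Plant engineers put similar faith in a PCR band spanning the junction of a replaced gene. But donor DNA can recreate the junction and insert somewhere else, giving the same band without the replacement. The molecular events are unrelated, but the mistaken inference is shared: several things could have this size, and we have considered only our favourite.

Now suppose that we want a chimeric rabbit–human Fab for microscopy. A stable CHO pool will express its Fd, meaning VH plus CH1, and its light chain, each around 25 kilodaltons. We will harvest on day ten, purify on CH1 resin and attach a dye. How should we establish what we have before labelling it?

You may be tempted to look for fifty kilodaltons. That would be our reassuring band, so ask what else could produce it. Two Fd chains could, and the resin would keep them. We would overestimate our Fab and label protein that probably cannot find the antigen.

We know that some humanized heavy chains slip past BiP, the chaperone that should detain them, and leave transiently transfected CHO cells as disulfide-linked homodimers, even when light chain is supplied. Fd dimers pass for Fab on CH1 resin, by light scattering, on gels and in melting curves. For a chimera in a stable pool, that is grounds for a test. Calculate the masses of Fd–light, Fd–Fd and light–light, and seek each by intact LC-MS. Leave the sample unreduced, because finding both chains separately cannot tell you how they were paired. If Fd dimer turns up, try light-chain affinity capture, then measure mass and binding again.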